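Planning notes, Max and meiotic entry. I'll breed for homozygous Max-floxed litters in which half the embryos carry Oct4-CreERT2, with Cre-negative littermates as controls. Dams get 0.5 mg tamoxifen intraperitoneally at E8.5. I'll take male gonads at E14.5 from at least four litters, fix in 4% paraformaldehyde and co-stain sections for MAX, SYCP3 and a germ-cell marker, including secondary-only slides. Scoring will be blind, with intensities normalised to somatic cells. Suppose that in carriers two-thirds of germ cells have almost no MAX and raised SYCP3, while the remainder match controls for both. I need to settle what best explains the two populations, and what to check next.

Let's start with what else tamoxifen does. It acts on oestrogen receptors, so could it shift MAX without any deletion? Our Cre-negative littermates share the same dam, drug and oil, and we collect six days after one small dose. To explain this pattern, it would have to nearly abolish MAX only in carriers, and only in some of their germ cells. That is implausible.

Could paraformaldehyde mask MAX, or sectioning clip nuclei? Either might dim some cells, but should do so in controls too, and neither would selectively raise SYCP3 in those cells. Neighbouring somatic nuclei give us a local staining check.

Now consider the pulse itself. CreERT2 has a limited window to remove both alleles in each primordial germ cell, and 0.5 mg is modest. Some cells will escape, and their descendants will retain MAX, while division and turnover clear it from the deleted ones.

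So our best explanation is mosaic recombination, with MAX loss derepressing SYCP3 cell-autonomously and the normal third retaining at least one intact allele. Next we should sort germ cells by MAX staining and quantify floxed versus deleted alleles, expecting intact copies mainly in the MAX-positive fraction. Two-thirds describes survivors at E14.5, so it may differ from the initial deletion rate. STRA8, γH2AX and chromosome spreads will then tell us whether raised SYCP3 reflects actual meiotic entry.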